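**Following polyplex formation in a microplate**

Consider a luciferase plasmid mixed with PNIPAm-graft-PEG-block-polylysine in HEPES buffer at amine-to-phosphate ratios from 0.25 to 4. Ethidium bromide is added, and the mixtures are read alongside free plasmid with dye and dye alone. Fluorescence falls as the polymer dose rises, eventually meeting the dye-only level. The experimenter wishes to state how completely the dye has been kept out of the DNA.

Subtracting the dye-only reading is customary, but this copolymer can itself quench ethidium, so a sample at that level may still contain accessible DNA. For every polymer concentration, read an identically treated polymer-plus-dye blank, P. Calculate relative dye accessibility as 100 × (S − P)/(D − B), where S is the polyplex, D is free DNA with dye, and B is dye alone. Quenching may be about 25%, but the evidence is preliminary, so determine your own value from 1 − P/B before quoting any percentage.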